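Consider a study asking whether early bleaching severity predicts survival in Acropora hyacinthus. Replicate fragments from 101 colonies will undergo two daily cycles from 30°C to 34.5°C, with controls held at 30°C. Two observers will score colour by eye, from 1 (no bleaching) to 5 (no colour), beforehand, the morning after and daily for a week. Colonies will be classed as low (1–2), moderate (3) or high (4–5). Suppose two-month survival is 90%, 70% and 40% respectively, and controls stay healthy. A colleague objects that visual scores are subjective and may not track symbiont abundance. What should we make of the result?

During each heat pulse, a fragment's symbionts suffer photosynthetic stress, and the host begins losing algae and sustaining damage of its own. Cooling brings partial relief before the second pulse. By the next morning, its colour reflects remaining symbionts, their pigment content, host pigments and tissue retraction. The colleague is therefore right that colour is not a symbiont count.

That would matter greatly for a claim about symbiont density, but the question is whether visible bleaching predicts survival. The scores are recorded before the outcome is known, and death at two months is a separate observation. Observers may confuse adjacent categories, but such errors generally blur group differences. They are very unlikely to manufacture an ordered gap of 50 percentage points between nearly normal and nearly white fragments.

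Timing deserves a thought because fragments can continue paling for days, and some may slough tissue. If already dead fragments were scored as white, part of the prediction would be circular. However, more than half of the high class would have to be dead at scoring to explain 40% survival against 90%, and bare skeleton is normally distinguishable from bleached tissue on daily inspection. Assigning classes among living fragments at a fixed early time settles this. Healthy controls also show that fragmentation and two months of holding are not themselves causing substantial mortality.

The result should stand: more severe early visible bleaching predicts lower two-month survival under these conditions, with mortality rising from 10% to 30% to 60%. Symbiont counts or chlorophyll measurements would help explain the mechanism, but they are not needed to establish the score's predictive value.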